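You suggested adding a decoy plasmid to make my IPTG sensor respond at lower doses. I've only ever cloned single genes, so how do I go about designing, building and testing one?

You can build one much like a single-gene clone, except that the insert is just a few lac operators, with no promoter or coding sequence. These soak up LacI, so less IPTG is needed to switch the sensor on.

Choose a vector with a different antibiotic marker and a compatible origin, such as ColE1 if your sensor uses p15A. Avoid backbones carrying lacI or a lac operator, which includes pUC19 and many pET vectors. I'd start with 0, 1, 2 and 4 copies of the natural lacO1 operator, separated by different 10 to 20 bp spacers to limit recombination.

Order complementary oligos with overhangs matching two restriction sites, using two pairs for the longest insert. Phosphorylate them, heat to 95 °C, cool slowly, and ligate into cut vector at about a 3:1 molar ratio. Clone in a recA strain such as DH5α, sequence, and transform into your sensor strain, keeping both antibiotics present.

Test three colonies each with no IPTG and eight to ten doses from 1 µM to 1 mM, reading fluorescence per OD at the same growth stage. Compare midpoint, baseline and maximum against the empty vector.

Expect more leak as sensitivity improves, and pick the smallest array that does the job. If the sensor is always on, lower the decoy's copy number. If nothing shifts, add sites or use the tighter-binding symmetric operator.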